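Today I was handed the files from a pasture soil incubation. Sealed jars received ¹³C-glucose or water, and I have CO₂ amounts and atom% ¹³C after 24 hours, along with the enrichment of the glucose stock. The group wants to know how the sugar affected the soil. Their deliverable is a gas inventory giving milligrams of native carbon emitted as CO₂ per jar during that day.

Do I need nitrogen data? I would if I were judging decomposition, since microbes can switch to respiring sugar while still dismantling organic matter for nitrogen. But this inventory asks only how much native carbon left as gas, and the measurements answer that directly.

I will partition as usual, with A as atom% ¹³C: native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Then I will tabulate each jar, subtract the control mean, and label the difference as the change in 24-hour native carbon emission.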